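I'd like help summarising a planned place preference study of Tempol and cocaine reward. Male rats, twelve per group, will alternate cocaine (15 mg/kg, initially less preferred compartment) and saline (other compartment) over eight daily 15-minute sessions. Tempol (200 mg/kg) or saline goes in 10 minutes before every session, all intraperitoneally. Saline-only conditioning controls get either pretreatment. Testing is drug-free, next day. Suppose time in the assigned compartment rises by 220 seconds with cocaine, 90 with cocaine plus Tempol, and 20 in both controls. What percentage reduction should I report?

Start by separating the cocaine effect from the shift that happens without cocaine. Because you assign the initially less preferred compartment, time there can rise a little through habituation or regression to the mean. Your saline-conditioned controls put that rise at 20 seconds, so subtract it from each cocaine group.

It is natural to wonder whether Tempol is itself aversive or rewarding, since that could move the score without altering cocaine's effect. To do so, it would need to favour one compartment over the other. You give it before every session, so it is paired equally with both, and the controls shift by the same 20 seconds with or without it. A direct place effect of Tempol therefore does not account for the 130-second gap between the cocaine groups.

With saline pretreatment, the shift attributable to cocaine is 220 − 20 = 200 seconds. With Tempol pretreatment, it is 90 − 20 = 70 seconds. The proportional reduction is (200 − 70) / 200, or 65%. Using the uncorrected changes would give 59%, but that counts the background drift as part of the cocaine response.

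When you have the individual scores, show all four group means with their confidence intervals, and test the interaction between conditioning drug and pretreatment in a two-way ANOVA. You can bootstrap an interval for the percentage by resampling rats within groups. Since Tempol is given during conditioning and the test is drug-free, describe the effect as one on acquisition of the preference.

For these figures, report: "Tempol reduced the acquisition of cocaine-induced place preference by 65%, from 200 to 70 seconds after subtraction of the matched saline controls."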